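Can something be missing from a result because it was never examined? In brain imaging, EEG equipment, probably its cables, can darken part of a scan. Software that excludes dim areas then omits real cortex, and the untested region appears inactive on the final map.

In metabolite analysis, a preset signal threshold can throw away the weak ions that accompany a compound's strongest one. Detection seems healthy, yet the compound's mass cannot be assigned without them. In both cases, an early rule removes real but faint members of the set.

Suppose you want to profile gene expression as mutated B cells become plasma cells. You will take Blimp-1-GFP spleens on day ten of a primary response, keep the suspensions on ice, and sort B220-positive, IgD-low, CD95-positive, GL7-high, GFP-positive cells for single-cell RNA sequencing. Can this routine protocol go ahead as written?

This protocol also demands a minimum signal before analysis, which hides any real class falling below it. GL7 apparently fades as Blimp-1 rises, so later cells are excluded like the darkened cortex, and their genes could seem never to switch on. Simply removing the threshold won't do here, because cells with little GL7 include both mutated reporter-bright cells and mostly germline reporter-dim cells.

1. Gate on B220, IgD and CD95 as planned, then plot GL7 against GFP.
2. Define GFP detection with wild-type germinal center cells. Split dim from bright, guided by CD138, which appears mainly on bright cells.
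3. Reject GL7-negative dim cells and conventional B220-intermediate, CD138-positive plasma cells, without excluding on CD138 alone.
4. Collect both GL7-positive fractions and the GL7-low or negative bright fraction.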